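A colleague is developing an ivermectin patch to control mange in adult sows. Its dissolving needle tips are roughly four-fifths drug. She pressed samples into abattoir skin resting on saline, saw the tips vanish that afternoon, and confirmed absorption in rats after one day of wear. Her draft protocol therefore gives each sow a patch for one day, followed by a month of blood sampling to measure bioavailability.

Neither check establishes how long a sow must wear it. Ivermectin dissolves poorly, and thick living skin may wet these tips so slowly that they remain attached for days. Early removal could make a workable product look useless.

The protocol should include groups wearing patches for one, two and four days. She should look for surviving tips, quantify unused ivermectin and track blood levels across removal. The right duration is the briefest tolerated one giving bare patches, a residual plateau and lasting exposure. This concern rests on limited minipig evidence, so the sows must settle it.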